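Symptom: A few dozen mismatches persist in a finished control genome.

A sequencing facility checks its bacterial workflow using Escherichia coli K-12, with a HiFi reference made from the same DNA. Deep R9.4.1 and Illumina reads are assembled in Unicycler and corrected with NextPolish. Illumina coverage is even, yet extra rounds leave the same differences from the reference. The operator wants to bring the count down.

Insert one round of medaka between Unicycler and NextPolish, selecting the model that corresponds to the basecaller. The stubborn differences probably lie where short reads align ambiguously, so repeating short-read correction achieves little. Long reads can reach those positions.

Do not roll back when the count jumps from tens to a thousand or more after medaka. Most additions are homopolymer length errors that Illumina data correct well. Complete up to four NextPolish rounds, then compare with the reference again. Judge only this final count, which should fall to roughly single figures.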